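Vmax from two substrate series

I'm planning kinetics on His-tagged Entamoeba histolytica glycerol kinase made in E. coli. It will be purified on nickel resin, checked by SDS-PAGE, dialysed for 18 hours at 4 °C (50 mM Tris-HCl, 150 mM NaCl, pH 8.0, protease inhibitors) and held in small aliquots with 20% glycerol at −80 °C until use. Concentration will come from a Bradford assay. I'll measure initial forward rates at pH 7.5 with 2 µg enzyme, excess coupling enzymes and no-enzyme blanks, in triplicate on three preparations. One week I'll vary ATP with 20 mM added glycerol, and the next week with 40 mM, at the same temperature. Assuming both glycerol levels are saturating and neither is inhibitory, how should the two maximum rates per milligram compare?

Besides added glycerol, your two series differ by a week of enzyme storage. Freezing could inactivate some protein that Bradford would still count, lowering the rate per milligram. However, if each series uses fresh aliquots of the same three preparations, both experience one freeze and thaw, so that loss cancels, as does any Bradford bias. Only additional decay during the week would alter the ratio, and at −80 °C in 20% glycerol it should be well below assay scatter.

The storage glycerol is also your substrate, at roughly 2.7 M, so a hundredfold dilution would contribute about 27 mM. Your actual concentrations would then be about 47 and 67 mM. That would spoil a glycerol Km measurement, but extra glycerol cannot appreciably accelerate an enzyme that is already saturated, and you are assuming no inhibition.

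The two maximum rates per milligram should therefore be the same within experimental error, with a ratio of about 1. Use a newly thawed aliquot each week, compare the fitted values within each preparation, and include the carry-over when reporting glycerol concentrations.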